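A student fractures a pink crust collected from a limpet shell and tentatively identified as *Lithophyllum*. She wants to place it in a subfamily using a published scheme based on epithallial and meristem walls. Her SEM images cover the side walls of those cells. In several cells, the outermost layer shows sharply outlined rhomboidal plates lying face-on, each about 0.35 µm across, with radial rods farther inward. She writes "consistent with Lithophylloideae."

**1. What would a quick rejection of her answer get wrong?**

It would discard good evidence merely because it came from surface cells. Trouble arises when irregular grains, common in the perithallus and epithallus of *Lithophyllum*, are taken to mean a granular type. Shape should then be scored in the hypothallus, at the base or above a buried conceptacle, where plates are more regular.

**2. Which observation shows that she can proceed?**

Several cells already display sharp, face-on rhomboids in the outermost layer. Epithallial walls are only occasionally this clear, but hers are, so there are no ambiguous grains to misread. They also match the tissue used by her scheme. She needs no further fracture.

**3. What should she report?**

She should name the tissue and state that rhomboidal primary plates with radial secondary rods support Lithophylloideae. Naming a species requires other characters or DNA. Findings on which tissue shows plates best differ among labs, so she should check a sequenced reference before adopting a rule for future specimens.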